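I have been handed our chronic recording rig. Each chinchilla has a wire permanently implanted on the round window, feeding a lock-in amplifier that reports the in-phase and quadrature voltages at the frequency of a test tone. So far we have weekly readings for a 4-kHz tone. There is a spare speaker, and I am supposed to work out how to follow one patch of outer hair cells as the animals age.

I can saturate a patch with a louder second tone and subtract the lock-in's complex readings: tone alone minus both tones. But the wire still sums currents along the cochlea. A suppressor near 4 kHz picks out cells whose currents largely cancel, leaving a difference about 18 dB below the tone-alone response. One near 8.4 kHz picks out cells working nearly in phase, leaving it only about 8 dB down. That reading belongs to the 8.4-kHz place, however. I will put the suppressor at my chosen patch's frequency and the test tone about an octave lower.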